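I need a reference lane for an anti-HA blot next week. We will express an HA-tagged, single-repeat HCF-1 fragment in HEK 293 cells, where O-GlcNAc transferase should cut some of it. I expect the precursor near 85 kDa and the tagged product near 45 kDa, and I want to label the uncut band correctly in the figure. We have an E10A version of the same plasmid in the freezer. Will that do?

Yes, it will. Replacing the cleavage-site glutamate causes trouble when you ask whether cleavage affects upstream glycosylation, because the substitution lowers that glycosylation by itself. That question calls for a docking mutant, backed by deletion of the recognition sequence. Your mutant only has to show where the precursor runs, and your bands should be about 40 kDa apart. A change in O-GlcNAc content will not make one look like the other.

Transfect wild type and E10A in parallel, with an empty-vector sample to reveal background bands. Load similar amounts in neighboring lanes beside a ladder, using a gel that resolves both sizes, and probe for HA. The upper band shared by wild type and E10A is the precursor. The lower band that appears with wild type but is missing from both other lanes is the cleavage product. A slight mobility difference between the two upper bands would not alter that assignment.

There is nothing new to clone, so use the E10A plasmid you have.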